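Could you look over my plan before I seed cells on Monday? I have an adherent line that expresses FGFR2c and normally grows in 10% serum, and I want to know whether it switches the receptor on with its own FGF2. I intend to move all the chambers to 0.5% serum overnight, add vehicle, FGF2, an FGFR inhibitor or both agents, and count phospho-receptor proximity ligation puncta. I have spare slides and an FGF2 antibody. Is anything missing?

Use the spare slides to run all four treatments in 10% serum, and make that your main experiment, with the starved chambers for comparison. Overnight starvation can cut the cells' FGF2 supply, hiding a loop even though added FGF2 works perfectly. Labs differ on this, and some FGF loops continue without serum, so check yours by staining untreated cells for FGF2 in both media. Believe a starved negative only if the ligand persists. If full serum reveals inhibitor-sensitive basal signal, confirm its source with FGF2 neutralization and knockdown.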